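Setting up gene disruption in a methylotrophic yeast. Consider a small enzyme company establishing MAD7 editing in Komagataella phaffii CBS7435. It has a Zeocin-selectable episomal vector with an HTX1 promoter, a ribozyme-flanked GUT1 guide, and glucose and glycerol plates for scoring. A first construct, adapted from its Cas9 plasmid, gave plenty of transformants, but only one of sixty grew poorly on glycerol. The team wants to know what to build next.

Ordering more guides is the natural response, but the nuclease cassette deserves attention first. Cas9 designs generally combine human codons with an SV40 nuclear localization signal. In this host, the same combination usually makes MAD7 nearly useless.

Rebuild the gene as full-length MAD7 lacking its stop codon, then the signal from K. phaffii Set7, then a stop. With a suitable coding sequence, this change can take GUT1 disruption from rare to a majority of colonies.

The coding sequence must be chosen with the signal. Human optimizations encoding the same protein differ severalfold, so reproduce a version validated with Set7 exactly. Failing that, compare several or take the developer's E. coli-optimized gene. Avoid assuming that yeast codons will help, as they can abolish editing with Set7, for reasons that remain unproven.

Repeat the assay on 40–70 random colonies, sequence several, and compare transformant yield with empty vector. Support for these choices comes mainly from GUT1, and other genes often edit less well. Test several guides per target, and prefer Cas9 where licensing and target sites permit.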